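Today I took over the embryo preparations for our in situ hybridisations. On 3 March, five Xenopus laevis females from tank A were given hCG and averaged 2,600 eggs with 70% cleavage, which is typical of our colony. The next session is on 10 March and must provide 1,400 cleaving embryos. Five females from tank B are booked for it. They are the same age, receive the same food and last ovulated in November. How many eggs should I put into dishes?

A female induced again seven days after ovulating lays about as many eggs as before, but a smaller share of them may cleave. When the same frogs come back that soon, it is prudent to multiply their earlier cleavage proportion by about 0.65, although that decline is not firmly established.

My two dates are a week apart, so I should check whose eggs I am getting. Tank A supplied the first session, and tank B will supply the second. Those frogs have had more than three months off. Nobody is being induced twice in a week, so there is no reason to apply the discount.

I'll use the ordinary calculation, dividing the embryos required by our usual cleavage proportion: 1,400 / 0.70 = 2,000 eggs. Five females should lay something like 13,000, which is ample.

Clutches vary widely even among rested animals, so I'll take about 400 eggs from each female and keep them in separate dishes. As always, I'll look at cleavage early and fertilise extra from the good clutches if one disappoints.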